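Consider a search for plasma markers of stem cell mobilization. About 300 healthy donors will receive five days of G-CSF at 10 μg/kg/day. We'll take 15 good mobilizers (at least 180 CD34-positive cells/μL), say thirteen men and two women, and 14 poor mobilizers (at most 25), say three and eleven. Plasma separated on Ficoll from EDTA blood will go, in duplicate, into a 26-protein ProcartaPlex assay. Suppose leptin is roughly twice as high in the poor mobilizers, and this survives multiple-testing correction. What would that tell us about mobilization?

What strikes me first is that the groups differ in sex as well as mobilization: women make up 13% of the good mobilizers and 79% of the poor ones. Leptin is typically two to three times higher in women, so I want to know what that imbalance alone would produce.

If I set men at 1 and women at 3, the good mobilizers average (13 + 6)/15, or about 1.3, and the poor mobilizers average (3 + 33)/14, or about 2.6. That is a twofold difference with no link to mobilization within either sex. Even a twofold sex difference gives about 1.6-fold. Multiple-testing correction cannot help, because the difference would be real but confounded.

Leptin also tracks fat mass, which can affect mobilization and determines part of the absolute G-CSF dose when dosing is by weight. Heavier donors tend to mobilize better, so this might work against the observed difference, but it still needs accounting for. Dilution during Ficoll separation worries me less, since it would have to differ systematically between groups and should shift the other proteins too.

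I would conclude that this result tells us little about mobilization, and most likely reflects the sex composition of the groups. It does not establish leptin as either an independent marker or an inhibitor. With only two women in one group and three men in the other, adjustment would be fragile. I would measure leptin across the full cohort, ideally before G-CSF, and model CD34 counts with sex, BMI and age included, or select groups matched on those factors.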